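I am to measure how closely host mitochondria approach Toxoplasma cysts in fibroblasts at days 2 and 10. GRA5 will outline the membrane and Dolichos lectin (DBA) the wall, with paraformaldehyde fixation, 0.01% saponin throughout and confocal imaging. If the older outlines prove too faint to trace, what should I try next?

My landmark has to survive a treatment that loosens its surroundings, and such treatments often remove more than intended. Proteins unfolded in urea to speed their entry into mitochondria can enter less well, probably because attached helpers are lost. Here, stronger detergent could likewise cost me the outline, and I would end up measuring only the most resistant cysts.

GRA5 is known to become more extractable as cysts mature, so even continuous 0.01% saponin can make it seem to have moved inward. I will give one 10-minute pulse at that concentration, wash, and omit detergent from every later buffer. That leaves walls at days 1 to 3 unstained by DBA, so each age also gets a coverslip kept in saponin to show the wall.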